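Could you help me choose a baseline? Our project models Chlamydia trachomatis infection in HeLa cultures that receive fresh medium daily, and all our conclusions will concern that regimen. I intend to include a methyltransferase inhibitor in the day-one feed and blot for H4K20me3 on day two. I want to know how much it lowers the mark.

Give your control wells the same day-one feed with matched vehicle, and use them as the baseline. A medium change at that point does partly suppress the next day's hypermethylation in these infections, which misleads people who want the infection's full effect in undisturbed cells. Your subject, however, is cultures fed daily, so whatever feeding does belongs in your baseline. Normalize H4K20me3 to total H4, compare inhibitor with vehicle, and state the feeding regimen with the result. Go ahead and put the inhibitor in the scheduled feed.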